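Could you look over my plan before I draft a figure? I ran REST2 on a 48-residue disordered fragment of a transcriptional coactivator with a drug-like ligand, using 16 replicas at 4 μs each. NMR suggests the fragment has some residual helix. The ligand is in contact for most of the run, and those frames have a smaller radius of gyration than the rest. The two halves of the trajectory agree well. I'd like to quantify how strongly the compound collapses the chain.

Your only picture of the free fragment is the minority of frames that the ligand happened to leave alone. Those can be roughly 1 Å larger in radius of gyration (Rg) than the fragment simulated by itself, enough to create a collapse that isn't there. Agreement between halves won't rule this out, since both can share the offset. The ligand may be catching compact conformers and leaving open ones, though that explanation is unproven.

So queue an apo run before drawing anything. Remove the ligand, keep your force field, box and 16-rung ladder, and aim for 4 μs per replica again. If you can't afford it, say only that contact frames are smaller than the others and that the compound's effect is unresolved.

Once it finishes, work with the unscaled replicas. Count a frame as bound if any heavy atoms of ligand and protein come within about 6 Å. Your headline number is ΔRg = Rg(bound) − Rg(apo), with the two blocking errors squared, added and square-rooted. If the error covers zero, write that mean size did not detectably change. Also give the all-frame mean minus apo, which is the net effect at your concentration.

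Then put your unbound mean beside apo. If they differ by about as much as the gap you've noticed, that gap can't support a collapse. I can't predict the mismatch for your fragment, because little is known about how general it is. Fresh repeats will show whether it lasts.

Don't stop at a flat mean, because the compound could still enrich compact helical conformers. For every six-residue window, divide its RMSD from an ideal helix by 0.8 Å to get x, and total Sα = Σ(1 − x⁸)/(1 − x¹²). Make your figure two maps of −RT ln P(Rg, Sα), apo and bound. Draw an Sα cutoff just above the main apo minimum and an Rg cutoff around the compact basin, then compare the compact helical populations with errors. Move both cutoffs to see whether the answer holds, and present it as your force field's prediction.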